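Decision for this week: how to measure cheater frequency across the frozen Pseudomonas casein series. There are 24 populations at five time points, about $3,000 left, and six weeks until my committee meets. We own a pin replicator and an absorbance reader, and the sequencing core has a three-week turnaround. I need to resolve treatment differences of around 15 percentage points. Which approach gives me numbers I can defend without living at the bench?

I'd pick colonies into 96-well plates and pin them onto skim milk, adenosine and N-acetyl-L-glutamate (NAG) agar. Failure on NAG flags rpoS mutants, which pass the other two tests but cheat on a secreted aminopeptidase. Score 46 clones per sample, fitting two samples plus ancestor, lasR mutant, rpoS mutant and a blank per plate. That makes 60 plates, roughly three weeks of half days, and probably under $1,000.

Plate dilutions directly from frozen scrapes, since regrowth shifts frequencies. Pick randomly into 150 µL LB, grow overnight, and pin onto milk agar, minimal agar with 0.1% adenosine as sole carbon source, and ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% NAG. At 37°C, read milk at 16 to 24 hours, adenosine at 48 to 72, and NAG at 24, counting marginal growth as negative. Pilot one plate this week, dropping to 48 spots if halos merge. Validate NAG first if your strain isn't PAO1.

Each estimate has a standard error of at most about 7 points, but populations are your replicates. With 12 per treatment and a true between-population SD of 10 points, you have about 80% power for 15 points. With six per treatment, expect to resolve nearer 22, and extra colonies help little. Do endpoints first, mixing treatments within batches.

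Report lasR-like (milk and adenosine negative) and rpoS-like (NAG negative) frequencies and their total, counting each clone once. Freeze the arrays and send a dozen clones for sequencing by week two, including apparent cooperators, since partial mutants can pass. To justify "cheater", show that a few grow poorly alone on casein but gain against a cooperator. Match its psdR genotype, since these common mutations improve growth without cheating.

Pooled sequencing suits allele questions, but 120 samples would likely exceed your budget. Bulk protease readings can't give frequencies. If time slips, drop two intermediate time points and keep every population.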